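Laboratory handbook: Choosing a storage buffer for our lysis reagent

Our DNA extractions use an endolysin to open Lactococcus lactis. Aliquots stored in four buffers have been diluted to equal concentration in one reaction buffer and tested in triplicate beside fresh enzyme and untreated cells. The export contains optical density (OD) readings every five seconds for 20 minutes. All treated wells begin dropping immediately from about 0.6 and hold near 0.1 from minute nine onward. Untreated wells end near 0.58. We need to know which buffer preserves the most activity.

These traces arise because intact cells scatter more light than their debris, so OD falls as the enzyme bursts them. With weakened or dilute enzyme, that fall can be postponed for over an hour. A brief recording then ends on a flat or incomplete trace, and a run of at least three hours is needed to separate lag from rate. Here, even the slowest sample has finished by minute nine. The existing recording covers the whole reaction, and a normal slope comparison is appropriate.

1. Plot the raw readings for every well. Bubbles and dispensing errors are easier to recognize before averaging, and control correction can distort apparent final OD.

2. Find the steepest approximately straight portion of each treated trace and fit a line to it. Use several consecutive readings, because a slope taken from two points is sensitive to noise. Leave out the tail, where few intact cells remain.

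3. Express each slope as a positive loss of OD per minute, and subtract the loss in untreated wells over the same interval. Cells lose a little turbidity unaided, and that should not be credited to the enzyme.

4. Enter the lag as unresolved. These curves have no opening plateau, so a sigmoidal fit would not provide a meaningful delay.

5. Divide each corrected rate by the mean rate of fresh enzyme and multiply by 100. Use the reference on the same plate, because cell batches differ in susceptibility.

6. Report the mean and spread for each storage buffer, along with the dose and storage time. Choose the buffer with the highest retained rate, treating differences within replicate scatter as undecided.

7. Keep the 20-minute program for repeats under these conditions, since it comfortably covers the slowest sample. Lengthen it if a future aliquot has not reached its lower plateau when recording ends.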